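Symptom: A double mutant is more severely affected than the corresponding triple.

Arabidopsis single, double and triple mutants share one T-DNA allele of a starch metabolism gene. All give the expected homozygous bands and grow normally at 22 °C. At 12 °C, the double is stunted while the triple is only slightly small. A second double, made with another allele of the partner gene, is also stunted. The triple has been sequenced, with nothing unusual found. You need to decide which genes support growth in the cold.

Possible cause: The lines may differ by a large rearrangement next to the shared insertion. A PCR-homozygous stock can contain several structures that give identical bands, and selection at 22 °C may fix any of them unnoticed. Structure might also change during breeding. The triple's sequence therefore does not validate either double, and the doubles may agree because they carry the same rearrangement.

Diagnosis:

1. Identify the individual parent behind each line, and take tissue from the seed generation used in the cold.

2. Get long reads for every line in the comparison, and build a separate assembly of the locus for each. Give this priority.

3. Examine coverage for several hundred kilobases in both directions, even if the junctions look right, since a duplication can outspan the reads. Divide each window by the genome-wide median. Normal sequence sits near 1, a heterozygous duplication near 1.5 and a homozygous one near 2. Resolve its ends and orientation from split reads.

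4. Track any variant through individuals of each line and the parental stock by breakpoint PCR or a copy-number assay. The chance of catching a type at frequency p among n random plants is 1 − (1 − p)^n. Five plants will miss a type at 10% more often than they find it.

5. Grow the parental stock at 12 °C and score each rosette. Separate classes point to a mixed stock.

Remedy: Remake the double with an independent allele of the shared starch gene. Confirm that stunting follows the intended mutations, and test its cosegregation with any variant.

Limits: Raised expression across neighbouring genes supports a dosage effect without identifying the responsible gene, and a duplication might also interact with the knockout. Evidence for this problem is too narrow to say how common it is. List unchecked lines as insertion homozygotes whose flanking structure is undetermined.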